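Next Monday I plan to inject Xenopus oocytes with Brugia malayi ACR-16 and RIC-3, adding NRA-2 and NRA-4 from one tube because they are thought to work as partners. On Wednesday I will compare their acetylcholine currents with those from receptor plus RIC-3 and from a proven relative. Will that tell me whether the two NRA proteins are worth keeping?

You need two more groups, one adding only NRA-2 to receptor plus RIC-3 and one adding only NRA-4. NRA-2 weakly rescues this receptor, but the two together give less current despite their supposed partnership. Testing just the pair could make you discard a helper that works.

Use the same oocyte batch for everything, record on Wednesday as planned, and expect any rescued currents to be small and noisy. Some receptors do need combinations, so leave the pair in the comparison, but keep it afterward only if it matches or beats the better single addition.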